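It is easy to misread a failed reverse pull-down as proof that two proteins are not partners. In membrane complexes, capturing one may recover the other while the opposite experiment fails, perhaps because subunits separate during capture.

Discarding tumour nuclei rich in mitochondrial RNA is similarly hasty. They resemble damaged material, but can come from regions dying within the patient, so their removal undercounts cancer cells. Each rule mistakes a usual sign of validity for a necessary one.

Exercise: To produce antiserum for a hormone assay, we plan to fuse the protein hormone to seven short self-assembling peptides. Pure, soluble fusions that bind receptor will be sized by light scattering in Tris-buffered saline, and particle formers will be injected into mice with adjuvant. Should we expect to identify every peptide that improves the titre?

Solution: Candidates must display a typical trait before being tested, so atypical successes cannot be counted. Sizing corresponds to the reverse pull-down or RNA cutoff, and effective fusions without visible particles correspond to the lost partners or nuclei. The list may therefore be too short, and every winner will inevitably be a particle.

Apparently monomeric fusions can be substantially more immunogenic than unfused antigen, though how often is unknown. Record size without excluding on it. If places are limited, favour varied peptides and treat slower receptor dissociation as a hint. Immunise with apparent monomers too, comparing titres against unfused hormone with the same boundaries, dose and adjuvant.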